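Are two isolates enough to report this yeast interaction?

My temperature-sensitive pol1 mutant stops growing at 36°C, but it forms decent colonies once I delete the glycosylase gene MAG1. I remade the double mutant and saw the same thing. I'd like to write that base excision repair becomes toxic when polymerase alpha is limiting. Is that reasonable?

First find out whether polymerase alpha is still limiting. Shift the wild type, the single mutant and both isolates to 36°C until the single mutant's Pol1 is depleted, then immunoblot with a loading control.

Such alleles often encode unstable proteins, and replication mutants can generate and select suppressors that restore them. Remaking the strain repeats that selection, so both isolates could mislead you.

If Pol1 has recovered, report rescue associated with restored protein and withhold the toxicity claim. If it remains low, test your idea by backcrossing, complementation and another pathway deletion.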